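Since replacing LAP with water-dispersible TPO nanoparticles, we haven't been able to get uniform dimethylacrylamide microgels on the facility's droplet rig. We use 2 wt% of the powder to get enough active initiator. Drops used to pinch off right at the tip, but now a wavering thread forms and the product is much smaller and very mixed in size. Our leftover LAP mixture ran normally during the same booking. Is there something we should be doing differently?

The likeliest cause is surfactant in the TPO powder. These products are typically only 5 to 10% TPO, with the rest largely dispersants, so you may be adding nearly 2% of material that lowers interfacial tension and turns dripping into jetting. The normal LAP run largely clears the rig.

I would try these in order:

1. Use far less powder, since even 0.1 wt% can spoil uniformity. Screen tenfold dilutions down to 0.001 wt%, checking the cure on a drop under oil, and take the lowest that gels reliably. Compensate with concentrated monomer, around 25 wt% if your gels allow, and longer or stronger exposure at 365 to 405 nm, starting near 20 minutes. Check the beads' conversion by FTIR, as your monomer, lamp or oxygen level may require more initiator.

2. Slow the flows if the thread persists. Halve both, then keep reducing until drops form at the tip again. Expect a different size, and remember that the exposure time will increase.

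3. Clean the tip and shield it from light if the thread clings to one side or worsens with time, since deposits or premature gel can disturb breakup.

4. Return to LAP if you can't get both dripping and a full cure. Your old concentration is the safest choice, and it needs no dispersant.

For a quick confirmation, compare pendant drops of both mixtures in your oil, using the same needle. If the TPO drops detach at a much smaller size, their interfacial tension is lower. Check the supplier's composition too, and leave out any surfactant you normally add to the aqueous phase. Filtering won't remove dissolved surfactant and may remove initiator.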